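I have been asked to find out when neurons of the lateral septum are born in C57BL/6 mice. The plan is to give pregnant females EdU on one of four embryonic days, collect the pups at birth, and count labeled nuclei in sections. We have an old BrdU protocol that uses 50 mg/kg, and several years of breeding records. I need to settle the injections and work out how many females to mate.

Those records only predict my yield if the injection leaves litters alone. In Sprague Dawley rats, EdU doses above 25 mg/kg are followed by smaller litters, probably through toxicity, so I won't copy the BrdU figure. In those rats, one 25 mg/kg injection between embryonic days 12.5 and 17.5 largely spares the litter and still marks different neurons on different days. I can't assume that mice tolerate it equally well, so I need a pilot.

I'll inject two or three females once at 25 mg/kg, compare live births with our records, and stain a pup from each litter. I want easily counted nuclei, with later injections marking more superficial cortex.

If even the regions born that day look faint, I'll work on the staining, beginning with fresh click buffer, before considering more EdU. If staining is bright but litters are small, I'll try 10 mg/kg beside vehicle controls to help separate dose from handling. Detection that low is only anecdotal, and I may gain no pups. If births and staining both look good, I'll mate the remaining females and use 25 mg/kg.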